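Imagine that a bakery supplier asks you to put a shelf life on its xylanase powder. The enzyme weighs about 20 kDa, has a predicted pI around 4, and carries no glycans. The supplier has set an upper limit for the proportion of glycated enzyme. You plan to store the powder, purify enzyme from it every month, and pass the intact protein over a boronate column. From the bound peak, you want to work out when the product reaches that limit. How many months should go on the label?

That date can depend heavily on your loading buffer, so settle the buffer before you fit any curve.

Most people would take 250 mM ammonium acetate, perhaps add magnesium, and call everything that sticks glycated. But we know of a small, acidic, non-glycosylated protein that gives a large bound peak at that strength even when unstressed and scarcely glycated. Adding 50 mM MgCl2 enlarges its peak too. The extra material is probably unglycated protein. If your xylanase does the same, perfectly fresh powder could appear to have expired.

At 100 mM, that protein's control falls to a few percent bound. Its heat-stressed samples also bind less, but they stay well above the control, and only a little glycated protein runs through.

So begin with 100 mM ammonium acetate, pH 8.6, and leave the magnesium out. Go no lower, or the separation stops being repeatable. Elute with 400 mM sorbitol in the same buffer, since less gives a smaller peak. You can then wash with 100 mM acetic acid and re-equilibrate.

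Next, find out whether your enzyme and column follow this pattern. Run unstressed and heat-stressed enzyme twice each at 100 and 250 mM. Keep 100 mM if it brings the control down to a few percent and preserves a clear, repeatable gap. If the control is already low at 250 mM, stay there. If it remains high, or the gap disappears, use intact mass spectrometry on both fractions to look for glycation or glycans before you choose.

Now divide bound area by total area for each month. This is an estimate, because some unglycated material still binds. In the protein I described, that includes a stress product 18 Da lighter than the parent, which a mass spectrum distinguishes from the 162 Da gain of glycation.

Finally, plot the estimates from your chosen buffer against time, and label the powder with the last month that stays safely under the supplier's limit.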